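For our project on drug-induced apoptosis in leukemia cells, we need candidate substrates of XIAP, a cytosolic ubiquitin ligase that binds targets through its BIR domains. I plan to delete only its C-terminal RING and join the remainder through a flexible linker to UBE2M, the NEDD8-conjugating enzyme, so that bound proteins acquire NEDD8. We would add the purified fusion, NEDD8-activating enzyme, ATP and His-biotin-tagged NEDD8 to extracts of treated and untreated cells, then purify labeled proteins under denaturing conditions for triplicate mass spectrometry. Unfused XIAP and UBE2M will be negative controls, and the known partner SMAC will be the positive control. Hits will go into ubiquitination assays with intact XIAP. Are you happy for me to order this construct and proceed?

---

The design depends on XIAP still presenting its targets to an active enzyme once the RING has been replaced. That has not been measured, so the question is how it might fail.

The most plausible route is loss of dimerization. XIAP is known to dimerize through its RING, and a monomer could hold some partners less tightly. However, the BIR domains fold and bind independently, and fragments containing them retain binding to SMAC and caspases. Some partners may be missed, but general failure is unlikely. Removing the RING also usefully prevents the fusion from ubiquitinating its targets and prompting their destruction.

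A second possibility is that UBE2M cannot work when fused. Its N-terminal extension docks onto the activating enzyme, and that is the end joined to XIAP. Yet the extension is retained, and a flexible linker should leave it accessible. Transfer will lack stimulation by a RING, but tethering provides a high local concentration of target lysines. Failure of either binding or transfer would appear as absent SMAC labeling, so the plan already tests both.

False hits could arise from ordinary cullin neddylation or random encounters. The unfused proteins should reproduce most of that background, while denaturing purification removes proteins that merely accompany labeled ones. Deneddylases in the extract could reduce the signal, but added enzymes and ATP favor continued labeling, and SMAC would again reveal a serious loss.

Lysis could also release mitochondrial partners in untreated cells and blur the drug comparison. That would affect the apparent timing of an interaction without disqualifying the protein as a candidate. Finally, some binders will not be substrates, which is exactly what the ubiquitination assays with intact XIAP will resolve.

None of these objections outweighs the straightforward expectation that the BIR domains will bind and the tethered enzyme will label. The approach is likely to yield useful candidates, and its controls cover the credible failures. The construct should be ordered and the experiment run as proposed.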